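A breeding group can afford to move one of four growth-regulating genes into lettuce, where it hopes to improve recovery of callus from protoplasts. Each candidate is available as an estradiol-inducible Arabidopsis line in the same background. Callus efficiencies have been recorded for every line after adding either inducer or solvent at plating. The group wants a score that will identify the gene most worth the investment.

The customary score is induced efficiency divided by solvent efficiency, but this penalizes a gene that already works through promoter leakage.

Let W(d) be wild-type efficiency at inducer dose d. A line expresses its transgene at a resting level b plus an induced amount x(d). If expression multiplies efficiency by f, with f(0) = 1, then

T(d) = W(d) × f(b + x(d)).

Even when estradiol itself does nothing, the customary score is

T(d)/T(0) = f(b + x(d))/f(b).

Any benefit of leakage sits in the denominator and differs among lines. Should b already be optimal, an excellent gene cannot score above one. Dividing by matched wild type recovers the effect we want:

T(d)/W(d) = f(b + x(d)).

So culture wild type beside the lines at zero, low and high doses, across three isolations. Estimate this ratio at every dose, with isolation as a block and multiplicity correction. Since f may depend on timing, though evidence is sparse, induce both at plating and just before division. Rank genes by their best ratio, zero dose included, then verify the leader with transcript measurements and an independent line.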